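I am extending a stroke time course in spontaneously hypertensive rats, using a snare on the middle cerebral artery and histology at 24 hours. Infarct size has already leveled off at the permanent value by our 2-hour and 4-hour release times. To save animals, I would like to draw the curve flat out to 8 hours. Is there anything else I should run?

Each volume combines damage from ischemia with any damage from restored flow. Your flat stretch shows that rescue has ended, but reperfusion injury can begin later and exceed the permanent value. At 6 hours, plan for roughly 50 percent more infarct than with permanent occlusion. Pilot release at 5, 6 and 8 hours beside a fresh permanent group, confirm reflow by eye, and measure all brains 24 hours after occlusion onset. Not every laboratory sees this rise, and the 5-hour and 8-hour values are unknown, so draw only what you have measured.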